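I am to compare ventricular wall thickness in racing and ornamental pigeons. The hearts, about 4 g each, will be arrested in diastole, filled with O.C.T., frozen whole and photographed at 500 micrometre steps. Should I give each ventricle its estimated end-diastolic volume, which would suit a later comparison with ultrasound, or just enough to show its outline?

The first option appeals to me, but it takes a capacity from warm, living tissue and applies it to a container that I am going to freeze. Watery contents swell as they solidify, while a freezing wall loses its give. A load that fits on the bench may not fit in the cold.

My contents are O.C.T., and the weakest part of my container is the thin right free wall. In junglefowl and tinamou hearts, even one predicted stroke volume can rupture that wall during freezing, probably for this reason. For pigeons this is only a suspicion, but a torn heart would give me nothing to compare with ultrasound anyway.

I'll take the smaller fill and treat thickness as a comparative measure. The working rule in those other birds is half the predicted stroke volume, roughly a third of end-diastolic volume. Stroke volume in millilitres is 0.175 × M^1.05, for heart mass M in grams, so I'll start at 0.38 mL per ventricle. I'll freeze and section a few spare pigeon hearts, lower the fraction if the right wall splits, and then use one fraction for both breeds.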